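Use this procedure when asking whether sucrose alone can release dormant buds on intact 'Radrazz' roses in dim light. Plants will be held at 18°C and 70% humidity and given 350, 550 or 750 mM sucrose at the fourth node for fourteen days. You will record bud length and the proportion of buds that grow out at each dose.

1. Feed all three doses through a cut rachis, the central stalk of the compound leaf. A cotton wick through the stem is the obvious alternative, but under these conditions evaporation concentrates solutions of 300 mM or more until they crystallize along it, even when it is protected. It isn't established how much this reduces delivery, if at all, but it would leave a dormant bud hard to interpret.

2. Fix a filled 1.5 mL tube to a stake beside the fourth leaf. Do this before cutting so that the solution is ready.

3. Take off every leaflet except the pair nearest the stem, and put the cut rachis tip straight into the tube. You lose part of the leaf, but concentrated sucrose does reach the stem this way. The route has not been shown to supply more than a wick would.

4. Refill whenever necessary, because the tip can only take up solution while submerged.

5. After seven days, shorten the rachis by 0.5 cm and return it to the tube. This gives a fresh surface for the second week.

6. Give a control group 300 mM mannitol by rachis to assess osmotic effects, noting that it does not match these doses exactly. If you add a 50–200 mM sucrose group, protected wicks are suitable for it, with their own 100 mM mannitol control.

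7. Set aside plants for harvest and supply about 3% of their sucrose as ¹³C-sucrose. On days four and eight, compare their stem enrichment with that of plants given water by rachis, which provide the natural background. Collect buds as well if you need to show import into them, since stem label alone cannot.

8. Read the isotope results before interpreting the bud scores. In low light, sucrose can reach the stem while buds stay dormant. Report a negative result when delivery is confirmed, and otherwise correct the feeding and repeat.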